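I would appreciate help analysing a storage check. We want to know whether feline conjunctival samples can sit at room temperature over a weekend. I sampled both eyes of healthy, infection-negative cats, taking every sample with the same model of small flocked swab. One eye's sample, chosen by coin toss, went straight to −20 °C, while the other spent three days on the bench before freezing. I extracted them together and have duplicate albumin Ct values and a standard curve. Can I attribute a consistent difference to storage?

Yes, and an ordinary paired analysis will do.

Collection would offer a competing explanation if the two groups had been sampled with different devices. A cervical brush, despite feeling more abrasive, can recover severalfold less DNA from a healthy cat's conjunctiva than a small flocked swab, and that shortfall could pass for degradation. You used one swab model throughout, so device performance cannot separate your groups, and the coin toss protects against favouring one side.

Average the duplicates, then subtract the promptly frozen sample's Ct from the bench sample's Ct for each cat. Plot those differences and, if they look approximately normal, run a paired t-test and calculate a 95% confidence interval for their mean.

The fraction of amplifiable DNA remaining is (1 + E) raised to minus the mean difference, with efficiency E taken from your curve. At perfect efficiency, a delay of one cycle means that half remains. Convert both confidence limits likewise, and accept weekend storage for host DNA if the less favourable limit is a loss you can tolerate.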